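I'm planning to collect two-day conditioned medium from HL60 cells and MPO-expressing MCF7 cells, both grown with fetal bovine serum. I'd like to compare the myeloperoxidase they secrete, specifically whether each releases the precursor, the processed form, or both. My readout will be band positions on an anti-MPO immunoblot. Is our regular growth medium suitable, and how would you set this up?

Yes, your regular medium is suitable. The medium needs changing when someone wants to know how active MPO was as it left the cell. Hydrogen peroxide inactivates the secreted enzyme during culture, so that question requires catalase throughout growth. You are identifying forms by their positions on a blot, and the antibody detects them whether or not they can still catalyze anything.

Seed the lines at their customary densities and make sure they are healthy at harvest, since ruptured cells can spill intracellular forms. Collect the medium after two days and spin out cells and debris. If the MPO is dilute or serum proteins distort the lanes, enrich it by immunoprecipitation.

Run the samples on a reducing gel beside size markers, unconditioned medium and an HL60 lysate. The medium lane reveals bands contributed by serum, and the lysate shows where the processed heavy chain runs. Probe with an antibody that recognizes both precursor and mature protein. Go ahead and grow the cells as you normally do.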